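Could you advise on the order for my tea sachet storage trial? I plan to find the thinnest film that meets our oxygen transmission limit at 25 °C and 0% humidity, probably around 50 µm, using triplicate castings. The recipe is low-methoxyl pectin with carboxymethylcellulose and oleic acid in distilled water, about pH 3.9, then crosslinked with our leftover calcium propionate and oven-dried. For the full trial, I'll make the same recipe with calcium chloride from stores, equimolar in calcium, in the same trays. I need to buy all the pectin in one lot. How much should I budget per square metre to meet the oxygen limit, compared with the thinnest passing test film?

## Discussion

The usual expectation is that equal calcium gives equal crosslinking, so the thinnest passing film would set the pectin order directly. Both salts dissolve readily, the trays are the same, and triplicates should reveal casting variation. Calcium chloride attracts water, but that should matter much less in a properly conditioned test at 0% humidity.

Could the chloride film still fail at the same thickness? The recipe is in distilled water at pH 3.9, near the pKa of the pectin and carboxymethylcellulose acid groups, so a substantial fraction are protonated. Propionate is a weak base whose acid has a pKa near 4.9. It takes up protons, raises the pH and frees carboxylates to bind calcium. Propionic acid can then evaporate in the oven, pulling that exchange further. Chloride does none of this. Protons displaced by calcium acidify the mixture, and the chloride largely remains in the film.

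The trial salt therefore supplies a base as well as calcium. I would expect the chloride version to be more acidic, with a different degree of crosslinking and possibly a different dispersion of oleic acid. Weaker structure or oil-rich defects could increase oxygen transmission. However, dry polysaccharides also block oxygen through hydrogen bonding, which protonated groups can support, so I cannot be sure of the direction, much less give a multiplier. Experimental results on whether the anion changes the oxygen barrier are also mixed. Extra thickness would also be an unreliable cure for defects.

I think the risk is substantial enough that the propionate film should not set the order. I would run the thickness series with the calcium chloride from stores, under the final drying conditions, before buying. Then I would budget the pectin mass per square metre of the thinnest chloride film that passes in all three castings, plus roughly 20% for waste. For scale, 50 µm represents about 70 grams of total solids per square metre, of which pectin is its recipe fraction, but that thickness may not pass.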